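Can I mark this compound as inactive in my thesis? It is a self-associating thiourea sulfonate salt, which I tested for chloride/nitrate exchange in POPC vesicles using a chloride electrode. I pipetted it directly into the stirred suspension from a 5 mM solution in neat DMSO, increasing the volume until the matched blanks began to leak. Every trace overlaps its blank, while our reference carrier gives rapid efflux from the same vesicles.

Yes, you can. A flat trace deserves a retest when this kind of amphiphile was added from water, because delivery from DMSO can reveal transport that an aqueous stock misses. That effect varies between labs and assays, so anyone using aqueous stocks should check it side by side. Your compound already went in directly from DMSO, however, so the concern does not apply. With a working positive control and the usable dose range covered, write "no detectable chloride transport from a 5 mM DMSO stock" and give the highest dose tested.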